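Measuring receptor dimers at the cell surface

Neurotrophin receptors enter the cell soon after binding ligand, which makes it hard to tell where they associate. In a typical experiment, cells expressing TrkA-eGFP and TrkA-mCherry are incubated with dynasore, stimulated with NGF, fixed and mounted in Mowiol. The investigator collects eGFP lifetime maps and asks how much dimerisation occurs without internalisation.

Test the inhibitor first. Dynasore is broadly fluorescent and may resist fixation, permeabilisation, borohydride and rinsing, dispersing through the mountant. Apparent lifetimes can sink from around 2 ns to below 1 ns without FRET. Equally treated donor references fail because each cell mixes drug and protein light differently.

Documentation is slim, so take cell-free, untransfected and donor-only samples through your own protocol, with drug or vehicle. Examine both channels before background subtraction. Replace the inhibitor if it shifts donor-only lifetime appreciably relative to your expected effect.

Finally, excite the donor with polarised light. A shorter lifetime accompanied by higher acceptor anisotropy is probably artefactual.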